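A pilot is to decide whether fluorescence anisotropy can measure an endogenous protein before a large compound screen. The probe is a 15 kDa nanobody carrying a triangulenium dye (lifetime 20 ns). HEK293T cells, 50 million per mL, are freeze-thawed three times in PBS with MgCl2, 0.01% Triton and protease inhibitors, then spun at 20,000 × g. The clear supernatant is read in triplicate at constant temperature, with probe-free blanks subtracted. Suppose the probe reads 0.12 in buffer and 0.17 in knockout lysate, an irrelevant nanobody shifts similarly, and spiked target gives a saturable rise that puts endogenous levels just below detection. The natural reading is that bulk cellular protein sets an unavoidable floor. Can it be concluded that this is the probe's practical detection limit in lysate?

Let's see whether bulk protein could produce that shift. With a limiting anisotropy near 0.38 and a 20 ns lifetime, going from 0.12 to 0.17 means the rotational correlation time rises from about 9 to 16 ns. That would take roughly 75% more viscosity, and this lysate probably holds 5–10 mg/mL protein, enough for several percent. Temperature is fixed, and the blanks should remove autofluorescence and most scatter.

So binding looks more likely. About a fifth of the probe stuck to something large would do it. The knockout excludes the target, and the irrelevant nanobody argues against the binding loops, but presumably it carries the same dye. Neither control tells us that the partner is protein.

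What else is in there? Freeze-thawing and a 20,000 × g spin remove nuclei and debris, but leave ribosomes, which magnesium helps preserve, along with other RNA and perhaps some DNA. At 10–20 pg of RNA per cell, we could have 0.5–1 mg/mL, or millimolar nucleotide. Trianguleniums are flat, cationic dyes, well suited to binding nucleic acids, so even weak affinity could suffice. Any accompanying quenching would shorten the lifetime and raise anisotropy further. Nothing in the preparation is designed to remove that material.

Would it matter? The saturable spike response shows that the probe works, but background binding consumes dynamic range, competes with the target and can add variation. With endogenous levels only just below detection, a modest improvement could change the verdict. Protein binding remains possible, but it hasn't been shown.

So no, I wouldn't call this the practical limit yet. I'd split the lysate, digest half with RNase A plus Benzonase, mock-treat the rest, and repeat the knockout baseline and spike titration. Include probe with nucleases in buffer, then decide on the screen using the detection limit after digestion.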